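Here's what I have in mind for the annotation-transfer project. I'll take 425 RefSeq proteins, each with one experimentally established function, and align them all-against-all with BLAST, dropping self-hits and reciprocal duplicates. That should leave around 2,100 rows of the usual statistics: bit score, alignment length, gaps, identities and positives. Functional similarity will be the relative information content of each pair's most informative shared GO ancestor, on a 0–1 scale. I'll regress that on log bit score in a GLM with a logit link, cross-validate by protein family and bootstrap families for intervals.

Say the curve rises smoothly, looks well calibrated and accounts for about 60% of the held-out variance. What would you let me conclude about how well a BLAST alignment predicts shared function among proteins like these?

Let's count first. Our 425 proteins make 90,100 possible pairs, so 2,100 rows cover about 2.3%. That selection would matter if we claimed to predict function for arbitrary pairs, but annotation transfer starts from a reported hit, so we have the relevant population.

Are we wasting information by using only bit score? It already combines identities, conservative substitutions and gap penalties over the alignment's length, so the other columns largely overlap with it. To move from 60% to 70%, they would have to explain a quarter of the remaining variance. That seems unlikely when much of the remainder probably reflects functional divergence and uneven GO detail. Even such a gain would leave our present model's measured performance intact.

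We can conclude that, among BLAST-detected pairs of proteins like these, bit score is a useful, well-calibrated predictor of GO functional similarity, explaining about 60% of the variance in held-out families. Our root-mean-square error is about 63% of that from guessing the mean, since the square root of 0.4 is 0.63. We report this with the family-bootstrap interval and BLAST cutoff, reading each prediction as expected similarity rather than the probability of identical function.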